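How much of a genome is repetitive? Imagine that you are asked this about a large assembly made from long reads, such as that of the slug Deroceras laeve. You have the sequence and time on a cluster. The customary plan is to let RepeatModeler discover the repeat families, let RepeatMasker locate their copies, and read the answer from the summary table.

In this slug, that plan misses most of the tandem repeats, the sequences whose copies lie end to end. The table shows next to no satellites, yet a separate pass with Tandem Repeats Finder, or TRF, adds more than one base in four of the entire assembly.

Why should so much slip through? One possibility is that library discovery is aimed at scattered elements and RepeatMasker's own tandem search at short units, leaving longer units to fall between them. Part of the gain might instead come from lenient or overlapping TRF calls. Do we have to settle that before acting? We do not, because either way we need a direct search and a clear account of our counting.

After RepeatMasker, blank out the interspersed repeats with Ns in a copy, and give that copy to TRF. Write down your parameters. Fuse the overlapping intervals from both programs, divide the length they cover by the assembly's length, and state TRF's addition separately. Other species may have a different shortfall, so measure it afresh in every large long-read assembly you annotate.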